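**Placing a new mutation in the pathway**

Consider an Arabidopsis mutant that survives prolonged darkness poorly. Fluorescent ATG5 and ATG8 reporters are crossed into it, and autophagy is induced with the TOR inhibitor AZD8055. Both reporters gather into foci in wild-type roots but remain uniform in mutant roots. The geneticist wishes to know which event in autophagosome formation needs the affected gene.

Foci report clustering. A protein can lose them and still be abundant on small, dispersed membranes, so assigning this gene to recruitment would be premature. Two biochemical measurements are needed, using uninduced and induced roots of both genotypes treated as for microscopy.

The first is membrane association. Clear a cold, detergent-free sucrose homogenate twice at 1,600 × g for 15 minutes, set aside an input sample, and centrifuge at 137,000 × g for 20 minutes. Blot input and both fractions for ATG12–ATG5 and ATG18, verifying separation with PIP2;7 and UGPase. For induced pellets, calculate (target/PIP2;7 in mutant) ÷ (target/PIP2;7 in wild type).

The second is lipidation. About 30 minutes after induction, resolve ATG8–PE on a 13% gel containing 6 M urea, beside an atg5 null extract.

Reduced association with steady input favors defective recruitment or retention. Sustained association with reduced lipidation suggests a subsequent block, no later than lipidation. When both are sustained, suspect assembly, since Arabidopsis lipidates ATG8 even without ATG13 or ATG9. Flotation checks for pelleted aggregates, while immunoelectron microscopy tests location.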